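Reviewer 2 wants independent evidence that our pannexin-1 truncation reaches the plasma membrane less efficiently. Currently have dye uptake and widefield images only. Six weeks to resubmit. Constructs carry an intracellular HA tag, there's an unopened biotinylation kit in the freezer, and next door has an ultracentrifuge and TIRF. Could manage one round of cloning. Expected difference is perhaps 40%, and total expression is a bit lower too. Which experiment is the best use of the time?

Use the biotinylation kit. It gives independent biochemical evidence with your existing constructs, and the intracellular HA tag is fine for blotting. A 40% difference is detectable with careful quantification, so spend week one on a pilot and weeks two to four on four or five independent transfections.

Check that the kit contains a membrane-impermeant reagent such as sulfo-NHS-SS-biotin. Label one 60 mm dish per construct with 0.5 mg/mL, freshly dissolved in cold PBS, for 30 minutes on ice. Quench with 100 mM glycine, lyse without reducing agent, save 10% as input, and bind equal amounts of protein to the beads. Include a no-biotin sample, transferrin receptor for recovery, and GAPDH for intracellular labeling. That last control matters because some C-terminal truncations make pannexin-1 constitutively open and toxic. If GAPDH appears, harvest earlier and try 50 to 100 µM carbenoxolone during expression and labeling.

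Report surface HA divided by total HA for each construct, which accounts for the lower expression. In the pilot, also titrate wild-type DNA down to match the mutant's total level, and run a dilution series to establish the linear range, ideally with fluorescent detection. A deficit at matched expression is much harder to dispute.

Treat some leftover input with Endo H and PNGase F. A smaller Endo H-resistant fraction would support impaired ER exit for about a day's extra work.

I'd keep the cloning as a fallback, deciding by the end of week two. An extracellular loop tag read by flow cytometry can be more precise if the blots are noisy, but needs its own validation. Skip fractionation and TIRF, since neither cleanly separates plasma membrane from ER well enough to settle this.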